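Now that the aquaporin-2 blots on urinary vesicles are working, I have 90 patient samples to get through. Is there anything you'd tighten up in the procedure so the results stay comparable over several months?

The biggest gain is a pooled reference preparation, frozen in single-use aliquots and run in duplicate on every gel. Express all results relative to it.

- Standardize collection time, protease inhibitors, processing delay and spins. Store at −80°C and vortex well after thawing to recover vesicles.
- Handle uromodulin identically throughout, since it traps vesicles.
- Load by urinary creatinine, and probe ALIX or TSG101 to monitor recovery.
- Reserve one antibody lot, and establish the linear range with dilutions of the pool.
- Always quantify both the 29 kDa band and the glycosylated 35 to 50 kDa forms.
- Mix patient groups across batches, keeping each patient's samples together.

Repeat about 10% from separate urine aliquots to measure drift, and set your rerun rule beforehand, such as reference duplicates differing by over 20%.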